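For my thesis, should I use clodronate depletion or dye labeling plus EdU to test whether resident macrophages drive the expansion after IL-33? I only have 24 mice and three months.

I'd use dye plus EdU, because it shows whether existing residents divide. Clodronate causes inflammation and can affect recruited cells, so it is better as a follow-up testing whether phagocytes are required.

1. Pilot PKH26-PCL in four mice, aiming to label most residents with negative blood monocytes. In lung, record alveolar and interstitial baselines separately, since both gates can be labeled.

2. Assign 16 mice to vehicle or IL-33, eight each, keeping four spare. Label locally at least 48 hours beforehand, then try 0.5 µg IL-33 on days 0, 2 and 4.

3. On day 5, inject 1 mg EdU intraperitoneally and harvest two hours later, before many labeled marrow cells can arrive.

Higher absolute numbers of dye-positive macrophages with increased EdU support resident expansion. Dye-negative cells could be recruits or diluted or never-labeled residents. Lung dendritic cells can transiently acquire dye during allergen challenge and might with IL-33, so check them in treated mice and exclude them using CD64 and MerTK. Check in the pilot that PKH26 survives saponin permeabilization and the click reaction.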